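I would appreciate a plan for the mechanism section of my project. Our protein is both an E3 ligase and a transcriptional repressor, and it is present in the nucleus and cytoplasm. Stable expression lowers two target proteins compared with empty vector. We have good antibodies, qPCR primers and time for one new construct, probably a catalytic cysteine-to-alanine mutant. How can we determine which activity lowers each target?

Make your new construct a nuclear export signal (NES) fusion of the wild-type protein. This leaves the catalytic site intact while moving the protein away from DNA. A cysteine mutant can lose repression too, either directly or through altered turnover of other transcription factors. You could then attribute a wholly transcriptional effect to degradation.

1. Establish the fusion line beside your empty-vector (EV) and wild-type (WT) lines. The N-terminus is a reasonable starting position because it works for parkin.

2. Image and fractionate the cells, and divide nuclear signal by the sum of nuclear and cytoplasmic signals. Look for clear depletion without expecting total exclusion.

3. Blot for the ligase and adjust WT expression to the fusion's level. A poorly expressed fusion can look inactive. If either target still falls, that helps show it works.

4. Calculate each target's retained effect from normalized bands as R = (EV − NES)/(EV − WT). A result around zero favors repression. A result around one or higher means that a cytoplasmic process, probably degradation, is enough. Anything between may reflect both activities or residual nuclear protein. Do not report R as degradation's share, since export can intensify cytoplasmic activity.

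5. Run qPCR on every line. The separation has succeeded if the fusion loses the repression seen with WT. A target whose mRNA drops only with WT, but whose protein drops with both, is probably controlled both ways.

6. Back up repression with promoter occupancy and a reporter lacking the binding site. Back up degradation with co-immunoprecipitation and then a ubiquitination or half-life assay.

This design cannot separate the activities if degradation takes place in the nucleus, and the tag itself may change ligase function. It rests on limited experience with parkin, so treat these checks as necessary for your protein.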